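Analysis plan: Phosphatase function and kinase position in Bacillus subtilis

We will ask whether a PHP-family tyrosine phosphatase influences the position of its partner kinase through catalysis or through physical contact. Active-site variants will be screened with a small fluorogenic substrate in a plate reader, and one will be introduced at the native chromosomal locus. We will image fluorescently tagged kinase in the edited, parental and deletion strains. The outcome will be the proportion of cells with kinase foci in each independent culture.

The choice of allele will rest on its behavior toward the kinase. In the related enzyme Php1, the H64A substitution abolishes detectable activity on artificial substrates but permits dephosphorylation of the partner in vitro. An allele chosen by fluorescence alone could likewise retain activity, making normal localization look independent of catalysis.

1. We will purify wild type, several variants and the phosphorylated kinase. The variants will include a substitution of the catalytic arginine, and every one will be tested on the kinase regardless of the residue changed.

2. We will establish dephosphorylation with wild type. The starting reaction will contain 5 µg of enzyme and 5 µg of kinase in 50 µl of 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 5 mM DTT and 1 mM MnCl2, held at 37°C for two hours. If wild type fails, we will adjust pH and metal before judging variants.

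3. All variants will then be incubated under the working conditions, with wild-type and no-enzyme controls in each run.

4. Immunoblots will measure phosphotyrosine and total kinase. We will calculate the fraction remaining as (phosphotyrosine/total kinase in the sample) divided by (phosphotyrosine/total kinase without enzyme).

5. A variant will qualify if this fraction stays near one, judged against the scatter of replicate no-enzyme reactions. Any reproducible loss will exclude it. We will not rank the excluded variants by speed, since that would require a time course with diluted enzyme. If none qualifies, we will mutate other residues.

6. We will introduce a qualifying allele, confirm that its product is present and folded in cells, and compare the three strains using cultures as replicates.

7. Provided the parent and deletion differ, an edited strain resembling the parent will be reported as support for a noncatalytic role. One resembling the deletion will lead us to conclude that kinase positioning probably requires catalysis.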